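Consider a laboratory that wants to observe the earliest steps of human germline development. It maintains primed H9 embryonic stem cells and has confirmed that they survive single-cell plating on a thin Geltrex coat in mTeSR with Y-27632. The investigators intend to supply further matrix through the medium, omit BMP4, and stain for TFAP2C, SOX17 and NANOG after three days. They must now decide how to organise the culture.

Matrix addition and inhibitor withdrawal belong on different days. Combining them at 24 hours is convenient, but produces epiblast-like or amniotic cysts devoid of germ cell-like cells. Earlier exposure to matrix allows amnion-like and germ cell-like cells to develop together, for reasons that remain unsettled. Accordingly, replace the plating medium after about 2 hours with mTeSR containing 4% Geltrex. Include 10 µM Y-27632, since newly plated cells still need ROCK inhibition to survive. Remove the inhibitor 24 hours after seeding by changing to fresh overlay, and repeat that feed each day.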